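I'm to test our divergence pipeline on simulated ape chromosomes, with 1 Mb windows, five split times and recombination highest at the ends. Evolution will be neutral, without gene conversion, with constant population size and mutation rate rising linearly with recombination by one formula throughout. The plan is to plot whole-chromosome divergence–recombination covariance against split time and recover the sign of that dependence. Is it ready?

I'd be folding different regions into one number, which is risky if they disagree. A fungal pellet's shape score stalls that way when it gets rounder and more ragged at once.

On real ape chromosomes, fast-diverging ends can mask a negative, declining interior covariance, perhaps reflecting purifying selection. Labs' results are mixed, so with real data I'd check.

But masking needs regions that follow different relationships. Under neutrality, substitution rate equals mutation rate, and mine lies on one rising line everywhere. Ends and middle must agree in expectation. I'll run the whole chromosomes as planned and expect a positive slope.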